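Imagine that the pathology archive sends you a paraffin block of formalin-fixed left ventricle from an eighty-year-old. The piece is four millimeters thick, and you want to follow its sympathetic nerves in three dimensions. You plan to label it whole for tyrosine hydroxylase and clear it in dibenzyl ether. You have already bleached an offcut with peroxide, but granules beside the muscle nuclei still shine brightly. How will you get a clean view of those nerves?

The habit from thin sections is to stain and then quench with copper, but in cleared blocks that dims your nerves along with the lipofuscin. So put copper before any antibody. After bleaching and washing, give three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash in PBS for an hour twice, then overnight. The quenching lasts through weeks of processing. Evidence for this order is qualitative and labs disagree, so check on matched treated and untreated pieces that pigment fades while labeling holds.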